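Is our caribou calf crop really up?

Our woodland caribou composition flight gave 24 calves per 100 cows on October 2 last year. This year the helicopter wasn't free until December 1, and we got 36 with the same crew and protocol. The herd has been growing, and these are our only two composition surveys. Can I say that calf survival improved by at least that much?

Best answer: No, because later counts can read higher even as calves die, perhaps because mothers are slow to rejoin easily spotted groups.

Calculate 36 − 60 × b, where b is the daily change in the observed ratio. Without local history, try scenarios from a slight fall to a rise of roughly 20 calves per 100 cows over those two months. That range rests on observations from one region, but it easily covers your gain of 12, even before sampling error. Call the improvement unconfirmed, and fly matching dates in future.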